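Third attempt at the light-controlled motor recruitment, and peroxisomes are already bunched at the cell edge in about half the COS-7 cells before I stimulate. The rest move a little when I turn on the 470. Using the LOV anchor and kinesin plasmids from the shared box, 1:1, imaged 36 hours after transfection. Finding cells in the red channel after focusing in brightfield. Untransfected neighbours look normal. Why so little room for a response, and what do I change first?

Most likely there is too much motor: at high expression, dark binding alone moves peroxisomes outward, and 36 hours lets them pile up. White brightfield light also activates LOV. First, cut the kinesin plasmid about fivefold, keep the anchor constant and image at 16 to 20 hours.

- Put a red filter in the brightfield path, handle dishes under red light and choose dim cells with central peroxisomes.
- Fix one foil-wrapped dish in the dark. Bunching there means dark binding, while a normal distribution implicates your lighting.
- Include anchor-only and motor-only dishes. Bunching in either points to a construct problem, so sequence the shared plasmids.

If dark binding persists, use a weaker pair, such as SspB micro instead of nano for iLID. If responses stay small, pulse the 470 every few seconds.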